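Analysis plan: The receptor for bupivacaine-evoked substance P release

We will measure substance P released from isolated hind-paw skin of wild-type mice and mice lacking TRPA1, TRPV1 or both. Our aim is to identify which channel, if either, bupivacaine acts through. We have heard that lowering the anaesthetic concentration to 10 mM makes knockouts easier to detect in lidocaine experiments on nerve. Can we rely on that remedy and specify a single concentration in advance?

Secreted peptide counts toward the signal whichever route releases it. In mouse sciatic nerve, 30 mM lidocaine releases the peptide CGRP independently of both channels and lowers wild-type output, hiding even double knockouts. Using 10 mM reliably exposes them there, but that value may not suit bupivacaine, skin or substance P. We will therefore first compare baseline-subtracted release in all genotypes across several soluble bupivacaine concentrations. Similarity at a high concentration alone will not exclude a channel. The main analysis will use fresh animals at the concentration that best separates normal from deficient skin.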